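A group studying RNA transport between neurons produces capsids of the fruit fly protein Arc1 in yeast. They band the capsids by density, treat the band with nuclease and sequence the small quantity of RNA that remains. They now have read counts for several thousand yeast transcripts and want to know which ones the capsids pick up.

Write the recovered amount of transcript i as C(i) + B(i), where C is carried by capsids and B is cellular material that reaches the same density and survives digestion. Sequencing reports counts per million:

P(i) = 1,000,000 × [C(i) + B(i)] / T,

where T is the fraction's total RNA. A large P(i) is possible with C(i) equal to zero, so ranking reads cannot identify cargo.

We need B separately. Because it depends on density and handling, we must process equally many capsid-free yeast identically and collect the same gradient position. With total RNA U, that fraction gives:

M(i) = 1,000,000 × B(i) / U.

Assuming that expression leaves the background unchanged, division gives:

P(i)/M(i) = [1 + C(i)/B(i)] × U/T.

Background transcripts thus share a baseline, and candidates rise above it. Using replicates, start with ratios of at least eight and adjusted p below 0.01.

The factor U/T can conceal real excesses, so also run RT-qPCR on equal fraction volumes. Probe the assumption by sequencing both cultures' total RNA. Enrichment nominates cargo but does not prove enclosure.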